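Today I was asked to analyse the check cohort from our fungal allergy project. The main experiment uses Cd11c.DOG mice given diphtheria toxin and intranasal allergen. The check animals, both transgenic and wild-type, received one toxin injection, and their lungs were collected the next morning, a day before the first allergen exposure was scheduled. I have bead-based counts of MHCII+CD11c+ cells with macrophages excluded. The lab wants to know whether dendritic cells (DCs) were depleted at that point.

Can I trust the total? It misleads when dosing continues through lung inflammation, because CD64+ inflammatory DCs can accumulate enough to cover the loss of conventional DCs. These lungs were taken after one dose and never met allergen, so there was no ongoing inflammation to supply that offset.

I will use the existing gate and calculate 1 − (mean transgenic count / mean wild-type count), plotting every mouse. If the total has not fallen, I will check the genotypes and toxin. My conclusion will cover the pre-challenge time point only.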